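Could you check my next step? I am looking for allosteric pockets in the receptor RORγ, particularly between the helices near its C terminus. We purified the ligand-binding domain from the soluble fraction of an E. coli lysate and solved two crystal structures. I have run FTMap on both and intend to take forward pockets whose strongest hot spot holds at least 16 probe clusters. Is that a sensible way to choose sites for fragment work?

Yes, go ahead. That criterion becomes misleading in the intrahelical and intracellular allosteric pockets of GPCRs, which often fall short of it even when they bind potent compounds. Those are better selected by their rank within a structure. Although you also have a receptor with pockets between helices, yours is a nuclear receptor, and you mapped a soluble domain. The conventional reading applies.

1. Confirm that ligands, waters and crystallization additives were absent from the input and that the side chains lining each pocket were complete.
2. Find each pocket's strongest hot spot in both structures, since the count can change with conformation.
3. Advance those with 16 or more clusters, as you proposed, and note nearby hot spots into which a fragment could grow.
4. Superimpose a structure with an orthosteric ligand bound, so that you do not label the sterol cavity as a new allosteric site.

Then test your fragments against the purified domain to see whether the predicted sites bind them.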